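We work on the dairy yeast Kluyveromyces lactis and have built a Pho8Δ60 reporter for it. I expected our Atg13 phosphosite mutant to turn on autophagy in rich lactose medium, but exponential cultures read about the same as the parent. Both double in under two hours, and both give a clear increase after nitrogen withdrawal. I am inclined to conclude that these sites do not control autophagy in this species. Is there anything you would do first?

I would measure again with division blocked. At that growth rate, cells retain less than three hours' production of activated reporter, so genuine induction may barely clear background. Growing equally fast just compresses both strains toward that background, and your starved cells look convincing partly because they stopped multiplying.

In Saccharomyces cerevisiae, the treatment is 200 mM hydroxyurea for four to eight hours. Its support is limited to one Atg13 allele, so first titrate the drug in your species, checking budding, cell counts and viability.

Then bring three exponential cultures per strain to OD600 0.3, sample them, and give half of each freshly dissolved hydroxyurea. Keep the other halves exponential by dilution. Assay activity per unit protein at four and eight hours. You are looking for a progressive rise in the arrested mutant over a flat arrested parent.

If the parent rises too, drug stress clouds the answer. Verify through Sch9 phosphorylation that TORC1 stays on, and avoid rapamycin, which triggers autophagy directly. A mutant that stays flat after arrest would support your conclusion far better.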